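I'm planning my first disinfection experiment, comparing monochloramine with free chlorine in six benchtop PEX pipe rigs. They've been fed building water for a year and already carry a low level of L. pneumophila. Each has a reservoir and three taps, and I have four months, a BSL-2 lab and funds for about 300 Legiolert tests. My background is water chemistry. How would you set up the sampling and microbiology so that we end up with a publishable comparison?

I'd run three rigs per disinfectant, treating the rig as your replicate.

1. Sample weekly for four baseline weeks, then pair rigs by confirmed concentration and randomize within pairs. Counts near the detection limit will only support comparing detection frequency.
2. Dose for ten weeks, starting around 2 mg/L as Cl2, with matched temperature, pH and stagnation.
3. Test each reservoir and a three-tap first-draw composite weekly (168 tests). Reserve the remainder for controls, dilutions, early time points and final biofilm swabs.
4. Quench with thiosulfate and use the 100 mL protocol (39 °C, seven days), containing aerosols during sampling.
5. Confirm randomly chosen positive wells from every tray by L. pneumophila PCR, since other bacteria colonizing a tap can turn wells positive and mimic failed disinfection. If any fail, test the rest and recalculate the MPN from confirmed wells.
6. Measure tap residuals, ammonia and nitrite, since nitrification destroys monochloramine.

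Compare log changes from baseline with rig as a random effect. Freeze filters for qPCR, because lost culturability doesn't prove removal.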